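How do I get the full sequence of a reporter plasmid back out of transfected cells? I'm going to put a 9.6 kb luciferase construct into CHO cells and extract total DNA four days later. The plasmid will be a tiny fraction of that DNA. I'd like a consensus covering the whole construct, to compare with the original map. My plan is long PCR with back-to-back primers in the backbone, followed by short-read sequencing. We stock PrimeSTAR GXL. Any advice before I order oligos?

Order an inward-facing pair too. Back-to-back primers replace their binding sites with oligo sequence and skip anything between them, so part of your plasmid would go unread.

You might expect a close inward pair to give only a tiny amplicon. With GXL on circles of about 8–11 kb, it also gives the entire circle plus the stretch that the primers span. That product leaves no gap. Less than a picogram of plasmid is enough, even in cellular DNA, and the assembled consensus is accurate.

1. Choose two non-overlapping sites in unique sequence, with the primers facing each other and their 5′ ends about 130 bp apart.
2. For each 10 µL, combine 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng template DNA.
3. Start with 98°C for 30 seconds. Follow with 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. On the first run, test the inward and outward pairs together on a dilution series. The inward lanes should show two bands, near 130 bp and 9.7 kb. As a rough guide, the upper one will be a little weaker than the outward product.
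5. Purify the upper band from 0.7% agarose and sequence it.
6. Assemble de novo and merge the contigs into a single circle.

Each primer site appears internally as well as at an end, but whether that internal copy keeps a variant that mismatches the primer isn't established. You can try trimming terminal primer sequence from the reads, but confirm any important call there independently.

If neither pair gives a long band, check your template and try a longer extension. If only the outward pair does, use it and add a separate short PCR across its sites and gap. If the inward pair gives the long band, sequence that one.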